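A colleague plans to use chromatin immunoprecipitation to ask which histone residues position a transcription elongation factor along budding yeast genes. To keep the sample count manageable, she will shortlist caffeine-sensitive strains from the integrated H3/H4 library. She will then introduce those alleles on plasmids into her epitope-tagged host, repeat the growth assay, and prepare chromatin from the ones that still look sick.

The second filter could discard useful mutants. A histone allele can lose strong caffeine sensitivity on a plasmid in a new host, while others grow worse, and it isn't clear which setting misleads. One allele even shifts an elongation factor despite nearly normal growth on a plasmid.

She should integrate the candidates and a wild-type control in parallel in a verified, tagged haploid, then cross out the other H3-H4 locus. After comparing several independent, sequenced integrants and checking that growth defects segregate with the alleles, she should immunoprecipitate from the rebuilt strains, including the healthy ones.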